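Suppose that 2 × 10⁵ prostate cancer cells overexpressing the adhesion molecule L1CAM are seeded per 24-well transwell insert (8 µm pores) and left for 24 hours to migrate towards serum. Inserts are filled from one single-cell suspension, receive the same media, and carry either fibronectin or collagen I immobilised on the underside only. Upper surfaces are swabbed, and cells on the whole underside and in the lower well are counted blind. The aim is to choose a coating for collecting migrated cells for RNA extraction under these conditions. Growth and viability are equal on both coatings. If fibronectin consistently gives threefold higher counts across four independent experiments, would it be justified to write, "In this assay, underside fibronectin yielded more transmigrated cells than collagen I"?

My first thought is that fibronectin might simply hold on to cells better. If equal numbers crossed but more fell off collagen, an underside count would mislead. But you are counting the lower well too, so detached cells are included, and counting the whole underside removes any bias from choosing fields.

Could the inserts end up with different numbers for other reasons? They start from one single-cell suspension in the same media, and growth and viability are equal, so loading, clumping and proliferation offer no explanation for a consistent threefold gap. Incomplete swabbing could leave some cells behind, but the upper surfaces are uncoated in both groups, and random swabbing errors would hardly give the same large difference in four independent experiments.

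The seeding is fairly dense, at 2 × 10⁵ cells on roughly a third of a square centimetre, and the serum gradient will fade over 24 hours. Both conditions are shared, though, and they are the ones you intend to collect under, so they are part of the comparison you want.

Then there is mechanism. Fibronectin could draw cells through the pores or give them better grip as they emerge, and L1CAM may or may not be involved. Your sentence claims only a higher yield in this assay, which holds either way. The coating might also influence gene expression, but that bears on later interpretation of the RNA and does not alter which coating delivers more cells.

So yes, with that result you would be justified in using the sentence as written, and I would go ahead with fibronectin for the collection.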